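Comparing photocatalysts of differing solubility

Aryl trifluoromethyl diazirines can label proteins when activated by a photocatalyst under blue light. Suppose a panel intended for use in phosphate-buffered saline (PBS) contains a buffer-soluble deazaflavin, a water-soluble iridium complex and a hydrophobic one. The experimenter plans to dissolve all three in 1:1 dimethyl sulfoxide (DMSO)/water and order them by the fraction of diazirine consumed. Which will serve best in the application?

That order risks placing the deazaflavin too low. One deazaflavin completes diazirine activation in roughly five minutes in PBS, but is just short of completion at fifteen in 50% DMSO. How far this extends to related catalysts remains open, so let the application set the solvent. Dilute stocks into PBS to leave 2% DMSO, sparge with argon, and compare conversion after 1, 2, 5 and 15 minutes of light against dark controls. Reserve the 50% DMSO ranking for reactions that will really run there. For aqueous work, shortlist in buffer and make the final choice on protein.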